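A splicing reporter is meant to reveal whether a short sequence changes where RNA is cut and joined. Each candidate is scored against a "neutral" insert. I read that this insert can carry an overlooked suppressing motif, so real suppressors look inactive. The general point is that a reference with its own activity shifts every estimate made from it.

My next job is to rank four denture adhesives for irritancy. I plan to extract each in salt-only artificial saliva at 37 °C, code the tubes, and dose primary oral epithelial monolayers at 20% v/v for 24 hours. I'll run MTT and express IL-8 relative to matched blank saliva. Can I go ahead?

All four scores would hang on one reference that I haven't tested, and whatever it does gets divided out. My blank corresponds to the neutral insert, and my adhesives to the candidates. If it already drives IL-8 hard, they could bunch together and all seem gentle.

In these monolayers, even protein-free saliva at 5–20% can raise IL-8 dose-dependently, up to roughly 15-fold, while MTT stays normal. That size is provisional. Unlike the insert's activity, this has no known cause that I could screen for, so I have to measure it.

I'll first run blanks from 1 to 20% against plain medium, and keep the highest within a tolerance set beforehand from control variability. All four adhesives will get that percentage. If nothing qualifies, I'll pilot 3D tissue, which shows no consistent IL-8 rise with saliva.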